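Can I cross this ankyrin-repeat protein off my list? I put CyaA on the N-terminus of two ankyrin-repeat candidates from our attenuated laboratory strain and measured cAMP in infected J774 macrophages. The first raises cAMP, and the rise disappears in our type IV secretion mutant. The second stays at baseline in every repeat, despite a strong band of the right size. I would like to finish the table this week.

Best answer: Not yet, because that result is inconclusive. Make the second protein with CyaA at its C-terminus, keeping your vector and promoter, then check expression and repeat with both strains and your controls. Despite the usual C-terminal signal, certain substrates are delivered well only that way round, and sharing a domain doesn't guarantee sharing a preference. A strong band can't show that a fusion is exportable. Accept either version if it repeatedly beats background and falls in the mutant. Nobody knows how common this is, so clone future candidates both ways.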